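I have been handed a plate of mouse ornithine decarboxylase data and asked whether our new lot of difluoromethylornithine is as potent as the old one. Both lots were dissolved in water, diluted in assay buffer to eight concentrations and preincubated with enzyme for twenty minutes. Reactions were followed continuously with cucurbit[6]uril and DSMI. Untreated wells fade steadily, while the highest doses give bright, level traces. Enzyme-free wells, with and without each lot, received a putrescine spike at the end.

A hasty analysis could get the direction backwards and score the brightest wells as the most active. Putrescine pushes DSMI out of cucurbit[6]uril, so activity lowers fluorescence.

Could the level traces be an artefact? That happens when compounds arrive in DMSO, which competes for the same host. A routine 0.5% removes roughly nine tenths of the signal, leaving wells dim and nearly flat whatever the enzyme does. But these lots were made up in water and diluted in buffer. There is no DMSO here to compete, and my level traces are bright. A solvent titration or a separate reaction followed by dilution would gain me nothing.

I will analyse the plate as usual. First I will confirm from the enzyme-free wells that neither lot dims the reporter or blunts its response to putrescine. Then I will fit the early slopes, subtract enzyme-free drift and calculate inhibition as 100 × (1 − treated slope/untreated slope). This inhibitor acts irreversibly, so preincubation time matters, but both lots had twenty minutes. I can compare their fitted IC50 values directly.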